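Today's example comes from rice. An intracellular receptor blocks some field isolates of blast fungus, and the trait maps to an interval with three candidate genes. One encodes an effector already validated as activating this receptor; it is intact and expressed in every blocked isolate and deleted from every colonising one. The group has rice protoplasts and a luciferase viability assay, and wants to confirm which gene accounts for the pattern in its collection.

A map shows you only where strains differ. That causes trouble when all strains carry the recognised effector and the colonisers also carry a suppressor. The map then leads to the suppressor, which you can detect only by adding it to receptor plus effector and watching for rescue.

Look at what we were told, though. The validated effector sits inside the interval, and its deletion matches colonisation throughout the collection. The colonisers have lost the thing this receptor sees. That already explains the pattern, so we go ahead with the ordinary pairwise screen.

First, clone the effector from a blocked isolate. Clone both alleles of the neighbouring genes wherever protein or expression differs. Remove the signal peptides, because recognition happens inside the cell. The deletion leaves no colonising effector allele to clone.

Second, use the rice protoplasts, as another plant might lack a signalling partner. Try the receptor by itself, and reduce its DNA if cells die. The previously validated effector construct is your positive control.

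Third, run receptor alone, receptor with each candidate, and each candidate without receptor, alongside a reporter-only well. Give every well equal reporter DNA and top up to the same total with a neutral construct.

Fourth, divide each paired signal by the receptor-only signal from that preparation, and repeat with fresh preparations. A ratio well below one indicates death. You expect that for the effector, with its neighbours staying near one. If a construct also lowers the signal without receptor, suspect toxicity or a reporter effect. Keep death as your readout, because a protein can bind without being recognised.

Last, set the results beside the isolate records and confirm that the tested allele predicts blocking. Any other sequence variant remains untested. If everything agrees, report that loss of the recognised effector explains colonisation in this rice background.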